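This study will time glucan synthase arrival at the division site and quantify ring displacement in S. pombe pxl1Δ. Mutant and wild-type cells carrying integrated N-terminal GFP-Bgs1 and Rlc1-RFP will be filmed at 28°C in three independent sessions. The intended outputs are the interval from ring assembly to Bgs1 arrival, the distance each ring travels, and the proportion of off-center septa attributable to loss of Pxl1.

The usual analysis would take all three outputs from the same movies and assume that the shared tag cancels. However, GFP-Bgs1 partially suppresses pxl1Δ ring sliding and septation defects, so that analysis would probably understate the role of Pxl1.

We will therefore add mutant and wild-type strains with untagged Bgs1. Cells carrying Rlc1-RFP and GFP-Atb2 will be filmed every three minutes at 28°C in 5 μg/ml Calcofluor White. Ring displacement will be measured from assembly until the septum appears.

Final position will be scored in early log-phase cultures without fusions, stained at 50 μg/ml. Percent offset will be 100 × (L/2 − d)/L, where L is cell length and d is the distance from septum to nearest tip. We will report the fraction above 10% and count singly septated and multiseptated cells separately. Tagged strains will be scored alongside for comparison.

Arrival time requires the fusion and will be reported explicitly for the GFP-Bgs1 background. All primary estimates of displacement and misplacement will come from the strains with untagged Bgs1.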